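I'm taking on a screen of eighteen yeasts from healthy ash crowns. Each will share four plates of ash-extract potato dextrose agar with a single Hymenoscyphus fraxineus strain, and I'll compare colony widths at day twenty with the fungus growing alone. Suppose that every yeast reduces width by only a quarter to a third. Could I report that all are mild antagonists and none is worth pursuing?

I'd be treating equal sizes as equal outcomes. But size is built up over the whole experiment, and injury near the end hardly changes it. Some of those colonies could be healthy and others dead, perhaps lysed after spreading, so I might write off a killer. Even "mild antagonist" would be unearned, since an inactive yeast can take roughly 15–30% off the width.

To conclude anything, I need a non-antagonistic control and a test of viability. I'll put same-sized plugs of fungus from every plate onto new agar, avoiding yeast, and compare their outgrowth with fungus-only controls after two weeks or so. I'll include another strain as well, because survival of one doesn't establish survival of the next. Any yeast that consistently prevents regrowth, without emerging from the plug itself, stays under consideration however ordinary its inhibition.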